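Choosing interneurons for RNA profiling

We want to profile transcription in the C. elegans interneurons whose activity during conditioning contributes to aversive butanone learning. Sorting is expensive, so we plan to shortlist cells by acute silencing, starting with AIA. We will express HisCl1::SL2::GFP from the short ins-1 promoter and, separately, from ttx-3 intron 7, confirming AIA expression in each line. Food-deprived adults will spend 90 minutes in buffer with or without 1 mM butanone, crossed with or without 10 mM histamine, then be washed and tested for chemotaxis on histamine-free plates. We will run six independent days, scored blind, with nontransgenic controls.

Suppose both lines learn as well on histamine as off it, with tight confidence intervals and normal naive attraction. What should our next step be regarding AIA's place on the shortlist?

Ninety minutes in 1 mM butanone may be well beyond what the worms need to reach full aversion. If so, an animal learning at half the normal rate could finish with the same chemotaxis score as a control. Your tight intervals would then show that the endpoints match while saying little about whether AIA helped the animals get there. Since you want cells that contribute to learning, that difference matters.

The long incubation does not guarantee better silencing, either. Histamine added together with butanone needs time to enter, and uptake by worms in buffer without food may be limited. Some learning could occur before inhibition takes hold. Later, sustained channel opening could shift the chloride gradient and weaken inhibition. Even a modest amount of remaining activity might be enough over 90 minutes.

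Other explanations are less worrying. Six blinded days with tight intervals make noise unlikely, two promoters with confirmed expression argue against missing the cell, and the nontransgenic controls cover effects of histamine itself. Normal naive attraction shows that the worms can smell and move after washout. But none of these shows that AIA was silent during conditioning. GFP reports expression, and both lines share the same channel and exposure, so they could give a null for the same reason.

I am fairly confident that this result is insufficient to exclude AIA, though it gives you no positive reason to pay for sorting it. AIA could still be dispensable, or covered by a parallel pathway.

Could any experiment on AIA alone tell those two apart? Shorter training or stronger inhibition might expose a partial effect, but if other neurons cover fully for AIA, both would give another null. Butanone information reaches several interneurons in parallel, so that is a real risk, and a cell that shares the job is still one you want to profile. Its contribution would show only once its partners were quiet too.

Keep AIA on the shortlist, and next silence a broader set of neurons that includes it. Use a less restricted driver, score which cells each line labels, and look for a line that learns normally without histamine but poorly with it. A defect there would also show that drug delivery and the 90 minute protocol are adequate to reveal one. Then spare AIA in that line by expressing sense and antisense HisCl1 RNA from an AIA promoter. Since the RNA can spread, check with a matching GFP knockdown that only AIA goes dark. If learning returns on histamine, AIA contributes and is worth sorting.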